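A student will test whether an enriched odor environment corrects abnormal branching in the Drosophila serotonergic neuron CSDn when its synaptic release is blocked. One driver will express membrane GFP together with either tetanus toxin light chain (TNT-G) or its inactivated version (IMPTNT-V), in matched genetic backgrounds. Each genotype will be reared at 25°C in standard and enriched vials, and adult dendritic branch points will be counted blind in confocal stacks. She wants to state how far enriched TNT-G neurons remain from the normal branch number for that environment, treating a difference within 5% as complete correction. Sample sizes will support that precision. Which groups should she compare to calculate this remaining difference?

The number she wants is a distance from normal, so it depends on which neurons we allow to define normal. Enrichment may change branching in healthy CSDn too, which rules out a reference reared in standard vials. Comparing TNT-G across environments shows whether the neurons moved, but not how far they still have to go.

That points toward enriched IMPTNT-V flies, so we should consider what their neurons experience. From the moment the driver turns on, through remodelling in the pupa and into adulthood, they make a foreign protein alongside GFP. The mutation disables synaptobrevin cleavage, making this the right control for the toxin's catalytic action. It does not guarantee that prolonged expression leaves the arbor untouched. Any effect of protein load or residual activity would enter our baseline, and none of the four planned groups could reveal it.

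For a large phenotype we could reasonably ignore that, but here the margin is 5%. Suppose normal neurons had 100 branch points, IMPTNT-V neurons 108 and enriched TNT-G neurons 110. She would report a gap under 2% and complete correction when the real gap was 10%. Larger samples would only make that mistaken answer more precise.

The remaining steps are less troubling. Matched backgrounds and a common temperature limit genetic and driver variation, while dissection and imaging treat all groups alike. The same membrane marker and blind counting limit scoring bias. A reference lacking either toxin transgene can share all those features for the cost of one more cross.

She should compare enriched TNT-G flies with an added enriched group carrying the same driver and GFP alone, in the matched background. Express the difference as a percentage of that group's mean, and claim complete correction only if its confidence interval lies within ±5%. Keep IMPTNT-V as the specificity control. It may well prove normal, but that is too uncertain to assume at this precision.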